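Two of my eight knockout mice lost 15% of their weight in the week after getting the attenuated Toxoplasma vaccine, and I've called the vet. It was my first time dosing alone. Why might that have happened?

My best bet is that the knockouts are less able to handle the vaccine, with these two getting slightly more or reacting more strongly. It doesn't necessarily mean you made a mistake, and calling the vet was right.

These are the causes I'd consider, likeliest first:

- The dose may be too much for this genotype, especially if the knockout affects interferon gamma, T cells, control of inflammation or, with some vaccine strains, IL-12. Weight typically falls after several days. A lower-dose pilot alongside wild types would test this.
- The doses may have been uneven or too high, since parasites settle and dilutions are easy to misjudge. Recheck your calculation and whether these two were dosed first or last. Next time, mix gently before each draw.
- An intraperitoneal injection, if that was your route, can nick the gut or introduce bacteria. This usually shows within a day or two, often with a swollen or tender belly. Use a fresh needle per mouse and ask a colleague to watch your next round.
- If they share a cage, check the water supply and look for fight wounds.
- The stock may be contaminated or the wrong strain, particularly if more mice sicken. Hold that batch until its identity, attenuation and sterility are checked.

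The daily weights are your quickest clue, because an immediate drop suggests the injection and a later slide suggests the parasite or the response to it.

Until the vet arrives, provide warmth, wet mash and gel, weigh all eight daily and check them at least twice a day. Check your humane endpoint now, as it is often 15 to 20%. Laboured breathing, unsteadiness or unresponsiveness needs immediate action. Ask about treatment, and if either is euthanised, request a necropsy with bacterial culture and parasite qPCR, which is your best chance of a firm answer. If the vaccine is a uracil auxotroph, watch the group for at least four weeks, since some strains can multiply slowly in immunodeficient mice even when the stock won't grow without uracil.

Write down the dosing order, timings and anything odd today, while you still remember.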